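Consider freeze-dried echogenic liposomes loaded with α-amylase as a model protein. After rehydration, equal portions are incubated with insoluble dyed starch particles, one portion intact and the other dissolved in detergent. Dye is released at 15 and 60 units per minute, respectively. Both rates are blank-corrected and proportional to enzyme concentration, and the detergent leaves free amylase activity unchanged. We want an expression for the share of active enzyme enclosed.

Let external and enclosed enzyme have activities X and E. Lysis gives L = X + E, while intact liposomes give I = X + pE, where p describes substrate access. Thus L − I = (1 − p)E.

With tPA and small peptides, p can approach one, erasing the difference. Findings there are mixed, so check such preparations with a protein inhibitor.

Starch particles cannot enter liposomes, so here p = 0 and ordinary subtraction holds. The enclosed share is 100 × (L − I)/L, or 75%.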